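# Nanotubes coated with quaternized PEI lose more mass below 400 °C than their estimated polymer content explains

Oxidized multi-walled carbon nanotubes coated with quaternized poly(ethyleneimine), or PEI, lose far more mass below 400 °C in oxygen than bare tubes, which stay largely intact to about 500 °C. At its largest, the loss exceeds half the sample's mass, although nitrogen analysis puts the polymer at only about a fifth. This matters when you measure a coating by burning it off a support that is itself combustible.

The usual approach is to run thermogravimetric analysis (TGA), subtract the bare tubes' loss as a blank, and assign the remaining low-temperature loss to polymer. Here the blank is far too small to close the gap. TGA records only total mass change, and the subtraction assumes that the tubes behave the same with and without their coating, which a stable blank cannot show. The coated tubes still lose mass sharply above about 500 °C, but a separate late step doesn't prove that the early loss is all polymer.

The likely reason for the gap is that part of the nanotube carbon burns along with the coating. TGA would then count that carbon as polymer and overstate the loading. It is also possible that the samples hold more non-nanotube mass than nitrogen analysis indicates, through incomplete nitrogen recovery together with retained water.

Nitrogen elemental analysis is a workable way to estimate the loading, though its accuracy for these materials isn't established. Wash out unbound polymer and dry the sample. Then measure the nitrogen mass percentage, N, of the coated tubes, the starting tubes and the exact polymer derivative you applied, since quaternization and counterions change its nitrogen content. Calculate:

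Polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes)

If you want to use TGA for loading, combine weighed dry tubes and polymer in water at a ratio near your expected loading, and dry the mixture without washing. Compare your blank-corrected TGA result with the weighed polymer fraction. A clear excess means that TGA overstates the loading.

The mismatch is known for non-covalent coatings of quaternized hyperbranched PEI on one type of tube, heated in oxygen at 5 °C/min. Whether it extends to ordinary polyamines, other combustible supports or heating in air isn't established, so don't assume those are exempt. TGA remains reasonable for dry samples on a support that cannot burn, or where it recovers known loadings of your own materials.

By default, treat oxidative TGA of such hybrids as qualitative evidence of coating, and report the loading as an estimate from nitrogen analysis.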